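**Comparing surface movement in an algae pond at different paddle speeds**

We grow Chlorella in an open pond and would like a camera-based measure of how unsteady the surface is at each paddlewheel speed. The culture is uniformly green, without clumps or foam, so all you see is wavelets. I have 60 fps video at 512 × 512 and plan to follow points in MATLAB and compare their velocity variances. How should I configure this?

Give the Kanade-Lucas-Tomasi tracker a very wide window and only one pyramid level:

```matlab
pondTracker = vision.PointTracker('NumPyramidLevels', 1, ...
    'MaxBidirectionalError', 8, 'BlockSize', [129 129]);
```

Your culture offers no distinct objects to hold on to. With the stock 31-pixel window and three levels, a point can skip to a similar wavelet some distance away, adding variance that you would wrongly attribute to the paddle. A smaller window invites the same confusion. The wide one matches many wavelets at once, while the single level limits how far it looks.

The 8-pixel forward-backward tolerance is deliberate too. Wavelets change shape, and a 0.25-pixel tolerance can leave you with only a minority of your tracks.

These settings have had little formal validation, so view overlays at widths of 31, 65 and 129, noting spikes and track survival. Include your fastest paddle speed, adding a level only if points fall behind real motion. Your measure will be spatially smoothed image motion rather than culture flow, and losing tracks tends to lower its variance.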